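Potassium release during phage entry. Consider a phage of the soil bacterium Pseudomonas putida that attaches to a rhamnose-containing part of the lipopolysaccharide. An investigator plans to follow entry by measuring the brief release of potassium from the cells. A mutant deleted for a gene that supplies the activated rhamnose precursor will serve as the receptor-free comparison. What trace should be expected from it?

The customary prediction is a flat trace, but this assumes that deleting a sugar's supply mimics deleting its transferase. For colicin N in E. coli K-12, it does not: ΔgalU releases potassium almost normally in short assays, whereas ΔwaaG and ΔwaaF do not respond. For this phage, that is a risk to check.

Start with a transferase deletion that removes the attachment site. Test it beside the parent and supply mutant, with and without phage, at the intended dose and duration. Provided the parent responds, accept whichever mutant matches its untreated cells.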